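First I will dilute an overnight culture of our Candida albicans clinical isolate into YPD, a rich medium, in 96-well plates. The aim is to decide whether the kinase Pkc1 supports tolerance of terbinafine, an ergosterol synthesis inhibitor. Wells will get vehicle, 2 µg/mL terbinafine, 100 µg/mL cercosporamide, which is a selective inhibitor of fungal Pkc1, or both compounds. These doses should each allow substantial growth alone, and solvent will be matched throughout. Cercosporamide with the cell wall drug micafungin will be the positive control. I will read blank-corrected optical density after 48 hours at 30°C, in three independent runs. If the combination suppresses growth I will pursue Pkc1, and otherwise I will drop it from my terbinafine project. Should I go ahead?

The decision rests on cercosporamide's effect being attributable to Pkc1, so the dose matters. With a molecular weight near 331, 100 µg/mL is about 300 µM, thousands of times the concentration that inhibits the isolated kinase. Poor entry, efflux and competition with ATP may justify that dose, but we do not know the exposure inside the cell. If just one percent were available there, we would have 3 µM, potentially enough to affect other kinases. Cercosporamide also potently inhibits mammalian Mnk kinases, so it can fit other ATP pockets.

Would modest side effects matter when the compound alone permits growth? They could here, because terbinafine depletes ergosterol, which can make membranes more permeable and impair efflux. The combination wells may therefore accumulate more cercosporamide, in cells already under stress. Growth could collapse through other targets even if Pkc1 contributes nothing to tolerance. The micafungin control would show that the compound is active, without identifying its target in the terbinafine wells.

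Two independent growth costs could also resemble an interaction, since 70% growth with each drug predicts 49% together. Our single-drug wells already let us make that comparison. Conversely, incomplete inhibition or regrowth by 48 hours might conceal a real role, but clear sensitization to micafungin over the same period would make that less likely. Trusting a negative would still require cercosporamide to behave with terbinafine as it does with micafungin. We could not predict that from the mechanisms, but experimental results with this pair indicate that the assumption can fail. Cercosporamide can leave terbinafine tolerance intact even where Pkc1 supports it, whereas staurosporine or genetic impairment tends to sensitize the cells. The compounds may inactivate one another, but that remains a guess, and support for generalizing between strains is slim. If cercosporamide rescued a hypersensitive strain from terbinafine, that would reveal the interference.

We should therefore change the plan and test a terbinafine dilution series with and without staurosporine, comparing each with its matching terbinafine-free control. First we should titrate staurosporine alone in twofold steps from about 5 to 1,000 ng/mL, choosing the highest dose that leaves about 90% of growth. Other targets are an even greater concern with this inhibitor, so a positive needs genetic confirmation. Our isolate's answer remains open, but we can be quite sure that cercosporamide alone cannot rule Pkc1 out.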